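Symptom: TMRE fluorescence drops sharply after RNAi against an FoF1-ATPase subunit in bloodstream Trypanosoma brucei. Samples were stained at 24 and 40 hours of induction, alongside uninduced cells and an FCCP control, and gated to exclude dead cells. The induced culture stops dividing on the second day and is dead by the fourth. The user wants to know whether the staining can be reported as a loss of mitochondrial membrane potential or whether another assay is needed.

Report it as measured. TMRE misleads when a knockdown keeps growing, because spare ATPase capacity maintains the potential. Such lines need a sensitivity test with carboxyatractyloside, which blocks the carrier supplying ATP and separates them better than oligomycin does.

This culture arrests and dies, so no reserve is masking the defect, and a growth-based drug assay would be uninterpretable. Keep the early time points. Subtract the FCCP background from each live-cell median, divide the induced value by the uninduced value, and repeat with independent inductions. Confirm subunit depletion by immunoblot.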